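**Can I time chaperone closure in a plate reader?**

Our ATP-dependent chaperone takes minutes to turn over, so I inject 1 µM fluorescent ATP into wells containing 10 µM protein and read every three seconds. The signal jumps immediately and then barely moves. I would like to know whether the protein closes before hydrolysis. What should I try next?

**Best answer:** Each reading sums bright bound label and dim free label. Closure may add fluorescence while escaping diphosphate subtracts it at the same rate, leaving a plateau. Titrate each candidate analog's diphosphate with chaperone, and choose a hydrolyzable, fast-binding analog whose product Kd is far below your protein concentration. Aim for [E]/([E] + Kd) around 0.9 or higher. If a slow rise emerges, matching it to hydrolysis won't show which comes first. Try ATPγS with that dye, confirming it survives the whole read. A rise there supports closure preceding cleavage.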